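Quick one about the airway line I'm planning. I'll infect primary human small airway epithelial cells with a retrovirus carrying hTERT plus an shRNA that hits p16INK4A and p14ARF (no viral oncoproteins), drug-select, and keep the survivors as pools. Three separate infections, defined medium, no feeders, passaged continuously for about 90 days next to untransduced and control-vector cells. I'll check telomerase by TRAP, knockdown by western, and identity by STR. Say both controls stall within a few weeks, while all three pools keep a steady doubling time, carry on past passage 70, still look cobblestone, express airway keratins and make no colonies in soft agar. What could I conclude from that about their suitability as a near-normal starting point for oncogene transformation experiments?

The detail I notice is that hTERT goes in at the start, with no viral oncoprotein. That bears on whether 70 passages could have scrambled the genome, which STR profiling wouldn't reveal. End-to-end fusions and gross aneuploidy mainly arise when cells keep dividing on exhausted telomeres with p53 disabled. Yours should maintain their telomeres and retain DNA-damage signalling to p53, which doesn't need ARF. Steady growth in three independent pools also argues against rare survivors emerging from crisis. An occasional chromosome gain is possible, as in any long culture, and a routine karyotype at banking covers that, but I wouldn't expect instability that undermines the model.

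So, with TRAP, westerns and STR as expected, you have reproducibly immortalized cells that keep their airway epithelial character and remain anchorage-dependent. That is a suitable near-normal starting point, with the understanding that any oncogene is being tested on a telomerase-positive, p16/ARF-deficient background. Freeze early stocks, introduce your oncogenes into all three pools, and score colonies against passage-matched empty-vector cells.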